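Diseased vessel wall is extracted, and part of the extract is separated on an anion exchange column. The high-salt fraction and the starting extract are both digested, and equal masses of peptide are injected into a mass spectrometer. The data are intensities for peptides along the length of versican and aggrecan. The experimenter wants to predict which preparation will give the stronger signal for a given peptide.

Let an extract contain N copies of a peptide in protein mass M. The high-salt pool retains fN copies in mass pM. At equal loading and comparable response, its relative signal is (fN/pM)/(N/M) = f/p.

Retention depends on glycosaminoglycans, which cleaved N-terminal G1 fragments lack. With extensive cleavage, f can fall below p: keeping 4% of G1 and 12% of protein leaves one third of the signal.

In aneurysmal aorta, therefore, measure total G1 in unfractionated extract. C-terminal G3 tends to rise in the pool, so check each domain's ratio separately in a pilot.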